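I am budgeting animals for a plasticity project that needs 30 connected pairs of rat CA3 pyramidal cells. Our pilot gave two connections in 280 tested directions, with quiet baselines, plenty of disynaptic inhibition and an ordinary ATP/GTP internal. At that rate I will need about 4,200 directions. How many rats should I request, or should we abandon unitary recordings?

Before requesting animals, find out whether your pipettes are lowering the yield. Whole-cell recording can mask these synapses, possibly through ATP and GTP spilled during the approach. Quiet baselines and healthy inhibition can both coexist with that masking. A yield below 1% may become roughly 4% without nucleotides, which would cut your requirement to about 750 directions.

Interleave standard and ATP/GTP-free internals in separate slices, matched for age, temperature, subregion and cell spacing. Allow about 500 directions each, and limit pressure and repeated approaches. Calculate connections per tested direction and the ratio between solutions, with intervals clustered by animal. Trace filled pairs too, because frequent contacts between apparently unconnected cells argue against cut axons.

Monitor rundown carefully, since a nucleotide-free internal that finds more pairs may not sustain a long plasticity protocol. Then calculate the number of rats as 30 divided by the product of your usable-pair rate and directions tested per rat. The evidence for the gain is limited, so base the request on the rate you measure.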